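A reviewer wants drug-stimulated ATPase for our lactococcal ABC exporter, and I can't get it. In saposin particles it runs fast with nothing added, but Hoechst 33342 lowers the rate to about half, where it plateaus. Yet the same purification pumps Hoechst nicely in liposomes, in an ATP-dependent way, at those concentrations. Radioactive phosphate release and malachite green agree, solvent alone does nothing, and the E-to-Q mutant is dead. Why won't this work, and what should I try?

Your assay is probably working, and the inhibition is real. Transported substrates need not stimulate ATPase: if the Hoechst-bound cycle is slower than an already fast basal cycle, saturation gives a plateau like yours. Several substrates inhibit the high basal activity of yeast Pdr5. Reconstitution can even set the direction: topotecan stimulates human ABCG2 in liposomes, where basal activity is low, but can slow it in nanodiscs, where it is high. Your exporter may or may not do the same.

The most useful next experiment is to measure ATPase in the proteoliposomes that transport, alongside the saposin particles, with matched buffer, temperature and MgATP. Titrate Hoechst in threefold steps from about 10 nM to just above your transport concentration. Normalise each curve to its own basal rate, since only outward-facing ATPase domains contribute in liposomes. Compare absolute rates too, corrected for orientation, as your halved rate could still exceed a stimulated liposome rate. That helps separate three explanations, likeliest first:

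- Saposin particles make the empty cycle faster than the Hoechst-bound one, perhaps because they supply little lipid and constrain the transporter differently from a bilayer. If stimulation appears in liposomes, report both formats. If you need a soluble system, try MSP1E3D1 nanodiscs with your liposome lipids, though they may also raise basal activity.
- Hoechst intrinsically slows the cycle. You would then see inhibition in both systems. Try other likely substrates, such as daunorubicin, ethidium or rhodamine 6G, at 0.1 to 100 µM, using the radioactive assay to avoid colour interference. One may stimulate even in saposin, since a high basal rate need not be a ceiling.
- The response is biphasic, and you have only sampled above the peak. Stimulation would show at the bottom of the titration. Liposomes soak up Hoechst, so equal nominal concentrations can mean much higher exposure in saposin particles.

Include the E-to-Q mutant in each format as background, and keep ATP consumption below about 10% so that depletion doesn't hide modest stimulation.

If nothing stimulates, stop there. The reviewer most likely wants evidence that drug binding communicates with the ATPase sites. Show the saturable inhibition with its half-maximal concentration, call it drug-modulated ATPase activity, and put it beside Hoechst transport by wild type and E-to-Q. Explain that two independent assays agree and that transport is the more direct evidence of coupling.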